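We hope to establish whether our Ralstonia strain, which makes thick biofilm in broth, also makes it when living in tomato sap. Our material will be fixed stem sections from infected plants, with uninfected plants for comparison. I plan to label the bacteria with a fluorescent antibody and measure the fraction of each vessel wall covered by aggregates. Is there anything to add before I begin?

Your plan is sound. Misleadingly low biofilm in sap is a concern when cells must settle on bare glass or PVC, and that is when a cellulose-based coating on glass is worth testing. Your bacteria will have grown on real vessel walls, and the slide only supports the finished section.

Image infected and uninfected stems with identical settings, use the uninfected ones to set the background, and divide aggregate-covered wall length by total wall length. Go ahead and report that coverage, whether high or low.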